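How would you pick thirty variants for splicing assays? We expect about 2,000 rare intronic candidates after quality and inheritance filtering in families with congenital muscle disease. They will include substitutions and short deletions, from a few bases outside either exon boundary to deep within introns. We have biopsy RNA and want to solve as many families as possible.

You are cutting a very mixed set down sharply, which invites using one yardstick for everything. Whatever works without registering on that yardstick then gets lost. Vaccine developers risk this when they require detectable particles from antigens fused to self-assembling peptides, since an apparently unassembled fusion can still immunize very well.

Your obvious yardstick is SpliceAI, and it has a known weakness at branchpoints. Disruptive variants there may score low or nothing at all, so even a lenient threshold could cost a family its diagnosis.

Make three shortlists. Use SpliceAI for the general one. For the next, run all 2,000 through BPHunter to find overlap with mapped branchpoints, keep scores of at least 3, and prioritise motif deletions, changes at the branchpoint or two bases upstream, and introns with no alternative branchpoint. For the last, take variants that form an acceptor dinucleotide between the branchpoint and existing acceptor. Share your thirty assays among all three by segregation and phenotype fit, keeping the rankings separate.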